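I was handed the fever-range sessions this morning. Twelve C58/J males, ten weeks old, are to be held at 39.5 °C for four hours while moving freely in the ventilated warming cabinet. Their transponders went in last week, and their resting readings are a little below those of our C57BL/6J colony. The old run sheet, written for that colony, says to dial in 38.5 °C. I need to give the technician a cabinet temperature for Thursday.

My first instinct is that cooler mice need at least as much heat, but a resting value cannot tell me where they will plateau. Body temperature ends up at cabinet temperature plus a gap. At this target, the gap is about one degree for B6 and about six for C58/J. Copying the sheet would send these mice above 40 °C, and trimming a degree would still leave the cabinet far too warm.

I'll write down 33.5 °C and book just three mice for Thursday. The evidence behind that number is slim, so their traces will have to confirm it here.

We'll scan every five minutes, relaxing to every twenty once they're steady. If they flatten out short of target, we go up half a degree and wait again. If the hottest gets close to 40 °C, we come down. I'll ask the vet to approve immediate removal and cooling for distress or 40.5 °C.

The other nine wait until all three have stayed between 39 and 40 °C for a whole session.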